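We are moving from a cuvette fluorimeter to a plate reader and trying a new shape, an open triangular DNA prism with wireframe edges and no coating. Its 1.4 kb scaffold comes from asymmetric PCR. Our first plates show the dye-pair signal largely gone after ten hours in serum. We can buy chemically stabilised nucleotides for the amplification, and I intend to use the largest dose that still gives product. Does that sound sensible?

Choose the dose by how the prisms fold and survive. Amplification keeps working at α-thio-dNTP levels that spoil assembly, which falters around 35% and is poor at 50%, even with surplus staples.

Begin by replacing 20% of each dNTP, giving 40 µM thio within 200 µM total. At 15–20%, you can hope for about double the ten-hour survival. Since your geometry is untested, put 0, 10, 15, 20 and 35% preparations on one plate with the same serum, image each before incubation, and keep the longest-lived one that folds properly.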